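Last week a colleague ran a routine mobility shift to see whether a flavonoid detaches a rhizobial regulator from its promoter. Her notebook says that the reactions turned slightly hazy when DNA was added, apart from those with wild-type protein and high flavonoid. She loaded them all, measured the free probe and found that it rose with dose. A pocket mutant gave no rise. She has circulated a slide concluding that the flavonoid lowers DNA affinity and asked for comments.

The haze is the important observation, because it was absent in the very tubes that gave the most free probe. The flavonoid may be keeping protein and DNA from precipitating together, which can happen with little change in affinity. A mutant that cannot bind flavonoid would miss out on that protection, so its behavior does not establish detachment.

She should spin fresh reactions and see how much probe leaves the supernatant, including reactions with unrelated DNA of similar length. She should also rescan the gel up to the wells and score soluble complex separately from free probe, smear and trapped material. All values belong over the probe-only lane's total, with any shortfall recorded as missing. A constant complex band alongside recovery of trapped or missing probe would favor solubilization.

The affinity claim needs its own experiment. After finding conditions where little material pellets, she should determine Kd in cleared solution with solvent alone, saturating flavonoid and a nonbinding relative. Until the flavonoid's effect clearly exceeds both the relative's effect and replicate variation, the slide should say only that free probe increases.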